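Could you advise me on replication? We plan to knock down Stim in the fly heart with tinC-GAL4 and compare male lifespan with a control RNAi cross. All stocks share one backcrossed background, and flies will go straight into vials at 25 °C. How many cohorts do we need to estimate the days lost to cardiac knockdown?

Genetic background is the usual worry, but your backcrossing covers it.

Before choosing numbers, I would ask whether your targeting label picks out more than you intend. When it does, other cells' contributions get credited to the target, however often you replicate. In rat fat cells being reprogrammed into myelin-forming cells, for instance, the marker O4 also appears on incomplete converts and inflates the yield.

Your study would suffer similarly if the driver reached a second organ that shortens life. With 4xhand-GAL4, Stim knockdown damages the wings, probably through accessory pumps called wing hearts, and exaggerates the deficit about 2.5-fold. But tinC-GAL4 spares the wings, so that route is absent.

Keep your flies intact. Run at least three independent cohorts of about 30 per genotype, adding more if they vary widely. House up to ten per vial, transfer and score every three days, and compare Kaplan–Meier medians within each cohort.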